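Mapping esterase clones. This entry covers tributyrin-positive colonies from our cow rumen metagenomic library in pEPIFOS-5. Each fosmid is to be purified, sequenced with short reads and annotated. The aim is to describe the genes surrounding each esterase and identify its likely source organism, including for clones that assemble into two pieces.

1. Record unjoinable contigs as having unknown linkage, even if they total just over 30 kb. Such clones can hold two separate inserts between two full vector copies.
2. Obtain long reads and assemble the circle with vector retained, since removing it discards the evidence.
3. Find reads crossing from one contig into the other. A whole backbone between them marks separate inserts, while a direct join marks one.
4. Check the assembly with an enzyme cutting only insert DNA, because vector cuts can make one double circle resemble two fosmids.
5. Annotate and classify separate inserts independently, as their source organisms may differ.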